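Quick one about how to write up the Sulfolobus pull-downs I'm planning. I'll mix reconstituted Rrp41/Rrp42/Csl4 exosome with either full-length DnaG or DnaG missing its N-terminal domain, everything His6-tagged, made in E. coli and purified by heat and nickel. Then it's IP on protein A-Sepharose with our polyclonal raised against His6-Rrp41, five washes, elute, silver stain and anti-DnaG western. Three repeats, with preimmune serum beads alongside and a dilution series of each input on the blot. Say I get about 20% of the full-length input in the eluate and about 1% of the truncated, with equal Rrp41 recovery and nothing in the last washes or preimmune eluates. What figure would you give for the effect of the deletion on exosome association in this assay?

Your serum was raised against a His6-tagged protein, so it could contain anti-tag antibodies that capture DnaG directly, which preimmune beads wouldn't reveal. But both DnaG versions carry that tag, and the truncated one comes down at only 1%. With comparable tag exposure, direct capture can account for about one percentage point at most, far short of the full-length 20%. Subtracting it would only strengthen the effect.

Since Rrp41 recovery is equal, I'd report roughly a 20-fold reduction in co-precipitation, or about 95%, from 20% to 1% of input. Give the spread across your three repeats, and describe the remaining 1% simply as trace recovery.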